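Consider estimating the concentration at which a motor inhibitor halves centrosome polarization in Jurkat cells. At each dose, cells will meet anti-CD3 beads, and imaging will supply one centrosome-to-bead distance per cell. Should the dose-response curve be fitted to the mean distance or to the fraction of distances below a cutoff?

Jurkat cells can engulf these beads, so let u be the fraction of scored cells whose bead is enclosed. If short distances occur with probability q in those cells and p in the rest, the observed fraction is

F = (1 − u)p + uq.

Only p concerns surface synapses. Mean distance is a similar mixture, and u might change with dose, so neither summary isolates polarization. A flat stimulus cannot be engulfed, making u zero. Unless uptake is demonstrably rare and similar across doses, stimulate on anti-CD3 glass and fit the fraction of cells with centrosomes centered at that surface.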